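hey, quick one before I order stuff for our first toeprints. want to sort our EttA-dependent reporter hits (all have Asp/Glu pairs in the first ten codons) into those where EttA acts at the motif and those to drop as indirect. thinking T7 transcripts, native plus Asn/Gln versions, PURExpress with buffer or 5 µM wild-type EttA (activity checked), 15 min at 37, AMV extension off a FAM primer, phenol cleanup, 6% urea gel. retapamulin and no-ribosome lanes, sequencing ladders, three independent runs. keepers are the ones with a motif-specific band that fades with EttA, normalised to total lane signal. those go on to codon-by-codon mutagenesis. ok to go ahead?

Let's follow a real EttA target through the assay and see whether we could lose it. EttA needs ATP, but PURExpress supplies and regenerates it, and 5 µM active protein is roughly comparable to the ribosome concentration. RNA structure can stop AMV, but the no-ribosome lanes reveal that. Retapamulin confirms initiation and marks the start, while the ladders and Asn/Gln versions tie a band to the motif. A band that passes those tests and fades with EttA is a reasonable keeper.

The harder case is a missing band. A toeprint needs a ribosome to stay on the message until reverse transcriptase reaches it. Acidic residues early in a nascent chain can destabilise the ribosome, when there is little peptide in the exit tunnel to steady it. Translation may then abort through peptidyl-tRNA loss or subunit splitting. If EttA prevents that, it acts directly at our motif, yet we could see no motif band with or without it. Every control lane would look normal, and we'd discard the hit three runs in a row.

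How likely is that here? Some acidic motifs should give stable pauses, but all our hits have the kind of sequence that favours early abortion, so this could remove a real class of targets. Normalising to total lane signal can't recover a complex that has fallen apart. Measuring completed protein would register rescue of either a pause or an abortive event.

I'd order the reagents with one addition: before dropping any hit, measure its reporter output in PURExpress, native and Asn/Gln, with and without EttA. Motif-dependent rescue in that purified system should earn it a place in the mutagenesis even without a toeprint. I'm fairly sure the band-only rule risks losing direct targets, though I can't say how many.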